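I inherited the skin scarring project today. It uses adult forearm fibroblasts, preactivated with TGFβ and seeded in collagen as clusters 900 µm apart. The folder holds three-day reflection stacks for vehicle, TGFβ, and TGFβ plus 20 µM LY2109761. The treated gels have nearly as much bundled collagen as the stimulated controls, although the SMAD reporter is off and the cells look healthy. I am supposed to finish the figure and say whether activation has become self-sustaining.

The standard move is to use plenty of inhibitor and verify SMAD and viability, but both checks can pass while the compound itself drives remodeling. LY2109761 suppresses bundling around 2 µM, yet at 20 µM it can activate ERK and cause bundling with no added TGFβ. I therefore cannot call these cells self-sustaining yet.

First I need lower doses, scored on the collagen itself. I'll use 0.25, 0.74, 2.2, 6.7 and 20 µM, given 90 minutes before TGFβ, with equal DMSO of at most 0.2%. I also need the same doses without TGFβ, which the folder lacks.

For each dose, I'll divide the drop from the TGFβ signal by the gap between TGFβ and vehicle. If inhibition peaks midway and the top dose alone exceeds vehicle, the drug is implicated.

Then I'll check phospho-ERK over total ERK and try a nontoxic dose of PD0325901. MEK blockade also stops TGFβ-driven remodeling, so it can't replace those controls. The ERK evidence is limited and comes from 2D cultures, and the presumed off-target is unknown, so my own gels must decide this.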